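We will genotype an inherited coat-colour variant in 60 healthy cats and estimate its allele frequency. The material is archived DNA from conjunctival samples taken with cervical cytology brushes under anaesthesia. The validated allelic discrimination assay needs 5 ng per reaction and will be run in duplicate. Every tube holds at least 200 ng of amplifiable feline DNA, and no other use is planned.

The collection device matters when host DNA is scarce, because cervical brushes recover several times less on average than a particular small flocked swab from healthy, anaesthetised cats' eyes. Here, duplicates consume 10 ng and every tube holds at least twenty times that. More DNA would not change an inherited genotype.

We will run the existing extracts with known-genotype and no-template controls, accept concordant duplicates and repeat any others. Allele frequency will be variant alleles divided by twice the number of cats called. Genotyping will proceed on the brush extracts without resampling.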